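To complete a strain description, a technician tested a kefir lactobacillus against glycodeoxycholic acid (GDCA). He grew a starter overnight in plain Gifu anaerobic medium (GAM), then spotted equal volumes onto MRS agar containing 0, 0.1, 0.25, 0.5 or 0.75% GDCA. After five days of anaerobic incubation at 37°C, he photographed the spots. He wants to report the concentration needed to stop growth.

The usual approach is to report the lowest concentration with no visible growth. Its flaw is modest: it locates the threshold only between tested doses.

A more serious difficulty can arise when liquid GAM contains 0.1% GDCA, because the culture may congeal and defeat repeated sampling. That observation is thinly supported, but it justifies using 0.05% and checking flow in broth assays. Here the GDCA was only in agar, from which nothing had to be pipetted, so he can proceed normally.

Each spot began with about the same number of cells and becomes visible only if they multiply. The change from growth to no growth therefore marks the inhibitory threshold.

He should first confirm growth on the GDCA-free plate, then score each remaining plate, distinguishing colonies from any white precipitate. The lowest dose without growth, provided higher doses also show none, is the minimum inhibitory concentration. If every plate supports growth, he reports it as above 0.75%. If only the control does, he reports it as 0.1% or less.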